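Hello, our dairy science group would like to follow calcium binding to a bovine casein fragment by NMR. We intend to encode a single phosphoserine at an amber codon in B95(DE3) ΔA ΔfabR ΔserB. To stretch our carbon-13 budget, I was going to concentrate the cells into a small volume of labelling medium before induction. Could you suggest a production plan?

Grow the cells at low density in complete labelled medium at 37°C, induce with 0.11 mM IPTG around OD600 0.8, and harvest about 4 hours afterwards. That gives roughly 80–90% phosphorylation or better in your strain. Dense labelling is a false economy there, since it delivers plentiful full-length reporter that is mostly phosphate-free, and your calcium measurements depend on that phosphate. Your fragment is a new target, so try a small unlabelled batch first. Nearly all should lag behind unphosphorylated fragment on a Phos-tag gel, and then you can spend the carbon-13 on identical cultures.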